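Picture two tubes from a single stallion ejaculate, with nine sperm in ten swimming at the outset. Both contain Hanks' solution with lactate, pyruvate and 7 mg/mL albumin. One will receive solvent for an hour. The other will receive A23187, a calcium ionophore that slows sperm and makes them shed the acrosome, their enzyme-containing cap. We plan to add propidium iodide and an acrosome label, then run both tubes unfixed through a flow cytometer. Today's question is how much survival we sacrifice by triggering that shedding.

Start with something you can see: a swimming sperm is alive. Viability should therefore equal or exceed motility. Yet with highly motile stallion sperm in this medium, live propidium iodide staining comes out about 20–30 percentage points below it. The ionophore can even look as though it improves survival. We suspect that active sperm clump and disappear from the analysis when we select single cells.

So take your solvent control, measure motility and viability side by side, and look for clumps under the microscope. If viability is clearly lower, take both tubes through five steps.

First, record which cells are intact. Put one million sperm in 1 mL of Dulbecco's phosphate-buffered saline containing calcium and magnesium. Add 1 µL of LIVE/DEAD fixable red dye, made by dissolving a vial in 50 µL of DMSO. Allow 30 minutes in darkness at room temperature.

Second, fix in 2% paraformaldehyde and wash by centrifugation in the calcium- and magnesium-free saline with 2 mg/mL bovine serum albumin. You can now store the samples for 48 hours in the dark at 4 °C. Do wash first, because a day in dye and fixative inflates the count of shed acrosomes.

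Third, resuspend in 200 µL of 1% Triton X, wait 10 minutes and wash.

Fourth, resuspend in 133 µL of Accumax, a dissociation solution, and add 10 µL of FITC-PSA, a fluorescent lectin that labels the acrosome, for 10 minutes. Titrate the lectin, since its nominal final concentration of 37.5 µg/mL is uncertain.

Fifth, add 200 µL more Accumax and acquire. Cells dim in red had intact membranes, and your untreated and ionophore-treated samples show where capped and uncapped sperm lie.

Now return to the motility figure. This preparation leaves a deficit of a few points or less, so a larger one sends you to your staining, instrument settings and motility count. When the control agrees, subtract treated viability from control viability and report that as the cost in survival.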